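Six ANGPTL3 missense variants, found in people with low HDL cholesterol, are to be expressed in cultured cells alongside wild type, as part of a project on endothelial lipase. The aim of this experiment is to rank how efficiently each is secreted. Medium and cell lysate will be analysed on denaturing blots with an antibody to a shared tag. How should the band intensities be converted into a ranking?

Denaturation separates subunits, so within the linear range, band intensity is proportional to monomeric plus assembled protein. That sum misleads when estimating lipase inhibitors in human serum, where monomer predominates and a same-antibody trimer assay is needed.

Here the quantity sought is secretion. Every exported chain counts, and a trimer assay would miss a well-secreted monomeric variant. The sum is therefore the right measurement.

Scale each band to its whole sample, giving M for medium and C for cells. Calculate M ÷ (M + C), divide by the wild-type value, and rank the variants accordingly.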